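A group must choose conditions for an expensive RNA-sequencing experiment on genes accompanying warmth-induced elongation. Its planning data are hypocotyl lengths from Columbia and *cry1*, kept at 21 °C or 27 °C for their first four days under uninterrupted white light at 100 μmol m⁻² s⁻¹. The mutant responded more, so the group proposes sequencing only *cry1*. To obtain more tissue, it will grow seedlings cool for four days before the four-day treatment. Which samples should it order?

The four added cool days mean that the planning data describe a different regime. To see why this matters, write mean warm length as L27 = L21 + D, where D is the extra growth. The percent response is then R = 100 × D/L21. Both D and L21 depend on intensity, schedule and day length, so a ranking by R holds only for that combination.

In young seedlings under constant bright light, CRY1 keeps D small, and removing it raises R. After cool pre-growth, however, warmth can more than triple wild-type length. The mutant's tall baseline also enlarges its denominator, and its R can fall below wild type's. The same ranking appears with immediate warming at about 10 μmol m⁻² s⁻¹. Short days can restore a strong wild-type response even in bright light.

The group should therefore sequence Columbia at both temperatures, adding *cry1* only as a comparison. Because the reversal is sparsely documented and its mechanism unknown, first measure lengths and R under the final conditions, using three biological replicates of at least 30 seedlings per group.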